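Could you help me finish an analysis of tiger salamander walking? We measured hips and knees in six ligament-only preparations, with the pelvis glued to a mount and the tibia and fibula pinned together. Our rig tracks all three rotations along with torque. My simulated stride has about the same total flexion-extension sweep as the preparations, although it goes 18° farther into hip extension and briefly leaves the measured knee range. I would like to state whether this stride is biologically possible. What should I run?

Those departures alone cannot rule it out. Real walking can exceed cadaver hip extension by approximately your amount, and can leave the knee range too. Few data establish how much, so I would proceed in this order.

1. Arrange biplanar X-ray recordings of walking tiger salamanders, or locate existing ones. Comparing both joints through the entire cycle will tell you the most.
2. Write out all six animals' endpoints with the other two rotations at each. Equal sweeps can conceal shifted ranges, and extension limits may differ by 40° or so.
3. Convert poses to rotation matrices. Compare the angle from simulated A to nearest measured B, arccos((trace(AᵀB) − 1)/2), with your between-animal spread.
4. Revisit the preparation. Pinning may suppress normal movement between the tibia and fibula, and protective torques may leave the margins unexplored. Try higher torques if the tissue allows, dropping any trial with loosening or tears.
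5. Present simulations with the original and relaxed limits, checking for bone overlap and dislocation.

If the joints remain sound and the excess resembles your spread, describe the stride as not excluded, pending live kinematics.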